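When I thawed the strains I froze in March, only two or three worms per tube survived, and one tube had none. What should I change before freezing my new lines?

The first thing I'd change is the stage you freeze. Freshly starved L1s and L2s survive best, while adults, fed worms and long-starved cultures do poorly. Use two or three 6 cm plates per strain, about a day after the food runs out, when they're crowded with tiny larvae.

- Freeze slowly. Put the vials in a closed Styrofoam box or controlled-rate container at minus 80°C overnight, aiming for about 1°C per minute. Never put them straight into liquid nitrogen.
- Check the glycerol. Mix worms in S buffer or M9 thoroughly with an equal volume of fresh 30% glycerol freezing solution, giving 15% final.
- Keep storage cold and steady, away from the freezer door.
- Thaw in your hand just until melted, pour onto a seeded plate promptly, and allow two or three days before judging survival.

Freeze four or five vials per line, and test thaw one after a week, keeping the plates going until you see dozens of survivors. Include N2 as a control. If it also fails, suspect the solution or cooling, and if only certain strains fail, try a trehalose and DMSO protocol. For array lines, confirm that survivors carry the marker.

Regrow and refreeze the March survivors now, since the remaining tubes are probably just as poor.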